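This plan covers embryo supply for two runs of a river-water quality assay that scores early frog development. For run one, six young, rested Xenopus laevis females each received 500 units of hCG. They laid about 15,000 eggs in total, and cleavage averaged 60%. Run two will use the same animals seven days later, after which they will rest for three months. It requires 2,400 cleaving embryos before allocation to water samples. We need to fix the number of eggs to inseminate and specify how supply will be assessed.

The main planning assumption is that egg yield will hold while fertilisability may fall. Ovaries contain oocytes at all stages, so there is no reason to budget for smaller clutches. Reusing the 60% figure, however, would call for 4,000 eggs and could leave us about a third short of embryos.

1. We will tabulate each female's run-one egg count, N, and cleavage proportion, p, scored on about 200 eggs.

2. We will forecast N eggs per female again, or about 15,000 overall, with a cleavage proportion of 0.65 × p. The average forecast is 0.39.

3. For a target of E embryos, we will inseminate E / (0.65 × p) eggs. Here, 2,400 / 0.39 is about 6,200 eggs, requiring roughly 1.5 times the dishes that 4,000 would. The expected supply covers this. If a larger target ever exceeds that supply, we will add females and keep the dishes per female unchanged.

4. We will use all six females and keep their clutches apart. Both egg number and cleavage vary greatly between clutches, and some may fail outright.

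5. We will score cleavage early, before any exposure to river water, and inseminate more eggs if the count is low.

6. We will fertilise eggs from rested females with the same sperm on the same day. Poor cleavage in both groups would point to the sperm or the day's conditions.

7. After several cycles, we will substitute our own ratio of mean second-run to mean first-run cleavage for 0.65.

The factor is provisional. Evidence for the decline is weaker than that for unchanged yield, the true factor could be nearer 0.8, and it may not transfer to high starting rates or other collection methods.

Ethical approval must cover both inductions, since the second adds to a temporary stress response. These forecasts will not be extended to continuous weekly induction, lifelong use or other species.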